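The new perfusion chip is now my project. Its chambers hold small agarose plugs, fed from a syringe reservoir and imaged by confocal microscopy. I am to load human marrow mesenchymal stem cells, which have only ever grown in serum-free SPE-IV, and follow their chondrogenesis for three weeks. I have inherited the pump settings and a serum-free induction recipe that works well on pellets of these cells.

These cells will be scattered through agarose, where pellet medium may not keep them alive, and I could easily blame their death on the pump. A trial run with chondrocytes would mislead me, since they tolerate those conditions.

So every syringe, from loading to harvest, gets induction medium containing 5% SPE-IV, which should protect the cells while letting them differentiate. That figure rests on one lab's disks, so I will run separately fed chambers without it and compare live/dead staining in place at about ten days.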